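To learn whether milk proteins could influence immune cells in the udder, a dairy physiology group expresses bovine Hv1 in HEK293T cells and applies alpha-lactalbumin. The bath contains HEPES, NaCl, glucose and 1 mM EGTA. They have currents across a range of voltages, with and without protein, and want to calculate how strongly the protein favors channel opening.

Currents follow I = Gmax(V − Vrev)/[1 + exp(−zF(V − V½)/RT)], so with constant gating charge z, the opening energy changes by zFΔV½. Their data supply only V½(both) − V½(EGTA). This equals the desired V½(protein) − V½(plain) only if the effects add.

For human Hv1 in these cells, EGTA contributes around −40 mV and can exhaust the available shift, making an activator's calculated effect zero. The bovine channel may differ, so record all four conditions at one pH and calculate from the chelator-free pair. Attribute that energy to binding only with support from zinc-site mutants, loop mutants and FRET.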